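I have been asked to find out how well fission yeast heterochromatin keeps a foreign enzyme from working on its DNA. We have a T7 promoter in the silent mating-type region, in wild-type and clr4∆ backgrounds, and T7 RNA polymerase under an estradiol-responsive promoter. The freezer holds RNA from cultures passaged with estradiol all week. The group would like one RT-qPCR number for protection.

Those cells have faced the polymerase for dozens of generations, so their RNA may mostly tell me about long-term escape. In budding yeast, silenced chromatin can block T7 transcription a hundredfold or more at first, yet only a few-fold after continuous exposure. I don't know whether fission yeast leaks the same way, but a time course will show me.

I'll grow three cultures per strain without any estradiol, take an uninduced sample, and induce in log phase. I'll harvest at 0.5, 1, 2, 4 and 8 hours, diluting with inducing medium to keep them growing. From random-primed total RNA, I'll calculate reporter/control in clr4∆ divided by reporter/control in wild type.

The time to report is an early one, when the mutant signal is strong and wild type is still near baseline. I also need immunoblots to confirm equal polymerase, polymerase-free strains for background, and a dilution series of mutant RNA for the detection limit. The frozen RNA can serve as my long-exposure comparison, and every ratio gets its induction time beside it.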